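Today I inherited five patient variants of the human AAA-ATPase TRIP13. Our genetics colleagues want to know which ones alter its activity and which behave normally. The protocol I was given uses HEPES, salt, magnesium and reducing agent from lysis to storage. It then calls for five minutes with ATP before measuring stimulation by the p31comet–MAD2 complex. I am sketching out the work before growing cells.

These proteins receive no added nucleotide until the assay. Variants may tolerate that differently, so I could invent a defect or miss one, and five minutes with ATP will not reliably reset them.

I will divide each culture before lysis, wild type included, and purify with and without 1 mM ADP in every buffer. After matching final assay ADP, I will compare variants with their corresponding wild type and report both outcomes, trusting shared defects most. Evidence beyond one enzyme is lacking, so I will pilot both conditions first.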